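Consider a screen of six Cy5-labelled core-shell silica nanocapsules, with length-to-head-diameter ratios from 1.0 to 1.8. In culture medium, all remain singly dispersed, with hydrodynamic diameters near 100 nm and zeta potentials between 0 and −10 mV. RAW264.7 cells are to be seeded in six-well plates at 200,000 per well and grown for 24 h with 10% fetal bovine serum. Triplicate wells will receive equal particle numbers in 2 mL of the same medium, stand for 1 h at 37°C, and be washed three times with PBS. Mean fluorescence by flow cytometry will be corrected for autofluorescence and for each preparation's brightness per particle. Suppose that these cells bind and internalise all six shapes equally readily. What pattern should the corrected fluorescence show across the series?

Let's follow one capsule from the moment it enters the well. It lands in roughly 2 mm of medium, picks up serum proteins within seconds to minutes, and starts to wander. Clumping would change its journey, but we know that all six preparations stay singly dispersed in medium, with similar sizes and charges.

Could gravity bring one shape to the cells faster than another? A longer capsule might carry more silica, so we should compare sinking with wandering. At 100 nm and 37°C, the diffusion coefficient is roughly 6 µm² per second, which carries our capsule about 200 µm in an hour. Even solid silica would sink only about 25 µm in that time, and a capsule with a light core would sink less. Settling therefore adds a small part of the delivered dose, and only the difference in that part could mimic a shape effect. We might get several percent, whereas a substantial trend would need much larger particles or aggregates. Diffusion, which does most of the delivery, is matched because the hydrodynamic diameters are matched.

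Now let's be the macrophage. We have had a day to attach, we stay warm in familiar medium, and capsules reach us at nearly the same rate whichever well we occupy. We bind them and draw some into endosomes, where Cy5 is little affected by the acidity. An hour leaves little time to degrade or expel them. The washes remove free capsules, and some bound ones stay on our surface and are counted. That inflates the apparent internalisation, but equally for all six shapes, since we bind and internalise them alike.

With equal particle numbers added and brightness per particle corrected, we should see an essentially flat series. Corrected fluorescence should be about the same from ratio 1.0 to 1.8, within ordinary well-to-well scatter.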